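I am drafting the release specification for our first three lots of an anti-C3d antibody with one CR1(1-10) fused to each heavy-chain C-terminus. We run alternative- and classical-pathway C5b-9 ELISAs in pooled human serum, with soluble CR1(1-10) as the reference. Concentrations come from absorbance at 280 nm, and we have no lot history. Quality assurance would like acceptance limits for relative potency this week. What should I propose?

Propose two provisional limits for potency relative to the monomer: 4 to 15 in the alternative pathway and 1 to 3 in the classical pathway. Two CR1 units suggest a twofold advantage, which is about right for the classical assay. In the alternative assay, expect 6- to 12-fold, probably because a bound unit positions its partner to catch a neighboring C3b. One specification centered on two could fail your good lots and release damaged ones.

1. Convert concentrations to moles of intact protein. Run lot and reference on the same plate, with dilutions reaching both plateaus. Handle serum dilution identically, and never pair your raw IC50 with a published value extrapolated to undiluted serum.

2. Calculate R = IC50(reference)/IC50(lot) for each pathway. Half of R is the gain per CR1 unit.

3. Verify the attachment sites. Your format is the best-performing one, and these limits should not be copied to N-terminal fusions, which tend to be weaker, particularly in the classical assay.

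4. Judge the ratios as a pair. An alternative R of 1 to 3 calls for a clipping check even when the classical result passes. Two low ratios suggest overestimated concentration or general inactivation. High ratios call for checking reference degradation, concentration and aggregation.

5. Collect independent runs of verified lots, then replace each window with the mean of log R plus or minus three standard deviations, converted back to ratios. The starting windows are judgments allowing for noise, and the 6- to 12-fold range does not describe lot variation.

6. Confirm the pattern by hemolysis. Because the mechanism is inferred, compare a single-CR1 fusion and an untargeted bivalent Fc fusion, and check that the parent antibody does not inhibit. Test C3d binding separately, since high potency does not prove targeting.

Establish new ratios if you change the regulator, linker or serum species, or adopt a multivalent reference such as full-length soluble CR1.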